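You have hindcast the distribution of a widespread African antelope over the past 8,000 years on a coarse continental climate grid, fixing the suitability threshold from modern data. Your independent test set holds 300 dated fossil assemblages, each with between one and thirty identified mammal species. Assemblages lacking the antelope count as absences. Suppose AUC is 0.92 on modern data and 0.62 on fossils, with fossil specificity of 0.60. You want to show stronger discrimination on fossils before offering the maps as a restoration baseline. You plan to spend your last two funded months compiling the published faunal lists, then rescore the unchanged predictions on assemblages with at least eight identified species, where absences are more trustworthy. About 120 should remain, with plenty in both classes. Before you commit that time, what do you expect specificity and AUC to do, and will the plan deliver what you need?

A short faunal list can easily omit an antelope that lived nearby, so some of my apparent false positives are probably correct predictions. Removing them would help. With the predictions and threshold fixed, I am not tuning the model to the test, and 120 assemblages with plenty in each class should reveal a large improvement. But which assemblages are among the 180 I would discard?

The length of a list reflects ecology as well as preservation and excavation effort. Deserts support few mammals and often yield short lists. For a widespread African antelope, such harsh places are also likely to supply the true absences that a coarse climate model identifies most easily. Long lists should come disproportionately from productive country that the model rates as suitable. My filter would therefore remove many correct absences along with the doubtful ones. Nor are the remaining absences secure, since eight species is a small share of a savanna fauna, and hunters' choices or local habitat can keep an antelope off the list.

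Specificity rises only if correctly predicted absences survive the cut at a higher rate than the others. Of every 100 absences, I now get 60 right and 40 wrong. If I kept a quarter of the first group and half of the second, I would have 15 right and 20 wrong, and specificity would fall to 0.43. AUC would suffer too, because I would be ranking presences against absences from much the same climates.

I expect specificity to stay level or fall, and AUC to remain near 0.62 or slip towards chance. I am only moderately sure of the direction, because if list length mostly reflects excavation effort, both could improve. I doubt, though, that the plan will deliver the discrimination a restoration baseline needs.

I will hold back the two months and spend a few days counting species for thirty randomly chosen absences on each side of the threshold. Unless those predicted unsuitable clearly reach eight species more often, I will drop the compilation and report the maps as weakly supported by fossils.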